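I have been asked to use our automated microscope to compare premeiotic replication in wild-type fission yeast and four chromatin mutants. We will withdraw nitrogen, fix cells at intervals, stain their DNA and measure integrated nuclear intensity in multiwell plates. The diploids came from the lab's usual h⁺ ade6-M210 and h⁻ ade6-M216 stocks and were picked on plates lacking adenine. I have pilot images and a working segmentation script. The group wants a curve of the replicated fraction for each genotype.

What catches my eye is that adenine selection is the only thing defining these diploids. It demands two ade6 alleles but does nothing to stabilize mat1. Such cultures include cells that express just one mating type, and cells that mate. The former should stay at 2C whatever their chromatin genotype, and fused nuclei from the latter could be scored as replicated. A microscope is fooled just as a cytometer is, since a DNA stain cannot tell me why a nucleus is still 2C. Colony color and bulk PCR cannot exclude the mixture either.

So new strains come before any more imaging.

1. I will make prototrophic mat1-P and mat1-M parents, both carrying H1Δ17, which prevents switching. I will link natMX to one mat1 allele and hphMX to the other.
2. Each deletion goes into both parents with a third marker. I will also include map3 and mam1 promoter reporters in different colors, to see P and M expression.
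3. I will mate on malt extract agar and streak the next day onto yeast extract agar with nourseothricin and hygromycin, so that growth requires both alleles.
4. Fresh colonies, taken before they overgrow and sporulate, go into minimal sporulation liquid with nitrogen and no amino acids at OD600 0.025.
5. After overnight growth to 0.3–0.5, I will wash three times in nitrogen-free medium, resuspend at 0.5 and begin sampling.
6. I will confirm that starved cells show both colors and that wild type sporulates within 24 hours without mating.
7. I will exclude clumps and run mei3Δ for 2C arrest and mei4Δ for replication without spores. I will inspect the images for septa too, because 4C does not prove meiosis.

If rebuilding is impossible, I still need the reporters, and will score only small cells expressing both. Switching is the likely culprit but is unproven, since the selection changes too. I should expect more uniform wells, without counting on tight synchrony.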